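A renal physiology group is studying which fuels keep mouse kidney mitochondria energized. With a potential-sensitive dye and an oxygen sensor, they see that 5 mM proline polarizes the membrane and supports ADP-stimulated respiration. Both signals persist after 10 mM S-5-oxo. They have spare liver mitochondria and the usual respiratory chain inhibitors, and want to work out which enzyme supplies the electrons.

The test follows from the electrons' route. Proline dehydrogenase reduces ubiquinone, which feeds complexes III and IV. These build the potential, and complex IV consumes oxygen. Since this route bypasses complexes I and II, polarization should survive rotenone and atpenin A5 but collapse with myxothiazol.

That pattern locates the entry point. Identifying the enzyme requires blocking it, and a persistent signal counts against it only if the block worked. At 10 mM, S-5-oxo inhibits proline respiration in mouse liver but has essentially no effect in kidney, so persistence here excludes nothing. Tetrahydro-2-furoic acid (THFA) acts in both tissues and supplies the missing test.

Because proline competes with THFA, fix proline at 5 mM. Because other fuels alter the signal, omit glutamate, malate and succinate. Then add THFA at 2, 5 and 10 mM, following potential and respiration with 2 mM ADP. THFA sensitivity, together with the expected entry point, identifies proline dehydrogenase.

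Evidence for the tissue difference is slim, so run both compounds on the spare liver too. The dye may reveal weak effects that respiration misses.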